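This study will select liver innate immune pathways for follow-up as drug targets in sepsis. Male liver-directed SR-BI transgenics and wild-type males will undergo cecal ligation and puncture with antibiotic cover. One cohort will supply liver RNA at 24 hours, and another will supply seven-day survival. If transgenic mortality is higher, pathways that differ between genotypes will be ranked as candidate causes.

Ranking will allow for adrenal insufficiency, because these males have depleted adrenal lipid and a reduced septic corticosterone response despite minimal adrenal transgene expression. Each genotype will be randomized to vehicle or to 6α-methylprednisolone plus fludrocortisone acetate, which improves transgenic survival. A small pilot will examine the uncertain wild-type response.

The primary contrast will be survival on steroids minus survival on vehicle, calculated separately by genotype. Convergence alone will not count as rescue, since harmed controls also produce it. Targets will be nominated only after both contrasts have been reviewed.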